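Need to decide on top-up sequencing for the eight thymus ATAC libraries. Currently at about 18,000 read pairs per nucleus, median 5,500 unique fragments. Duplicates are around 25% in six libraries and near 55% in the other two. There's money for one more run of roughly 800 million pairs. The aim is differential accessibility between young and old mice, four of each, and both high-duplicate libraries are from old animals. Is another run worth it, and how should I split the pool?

Yes, I would buy the run, and put most of it into the six low-duplicate libraries. At 25% duplicates they have plenty left to give, whereas the two at 55% are approaching their limit.

A simple saturation model suggests you have seen about 45% of the molecules in the six and 85% in the other two. Doubling the reads would therefore yield roughly 55% more unique fragments from the former and 15% from the latter. Those figures are approximate, so check each library's saturation curve or run preseq before pooling.

I'd give about 120 million pairs to each of the six and 40 million to each of the two, adjusting for nucleus numbers. That keeps every library on both runs. With 5,000 nuclei per library, the six would gain 24,000 pairs per nucleus, more than doubling their depth. Keep the read configuration the same and deduplicate across both runs together.

First, check why those two differ. If they contain fewer nuclei and simply received more reads per nucleus, with good unique counts and TSS enrichment, they are fine and already finished. If they have fewer unique fragments at similar depth, they are low in complexity, and sequencing cannot repair that. If TSS enrichment is also poor, I would spend the money on replacing them, from stored tissue or new old mice.

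Because both are from old animals, library quality could masquerade as an age effect. Make pseudobulks per mouse within each cell type, since thymic involution shifts composition, and test with edgeR or DESeq2. Confirm that the main hits survive downsampling to matched unique fragments and point the same way in the two good old libraries.

The top-up will help most with rarer populations and weaker peaks. If you only care about abundant double-positive thymocytes, and already have around 10 to 20 million fragments per mouse for them, additional mice would buy more power.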